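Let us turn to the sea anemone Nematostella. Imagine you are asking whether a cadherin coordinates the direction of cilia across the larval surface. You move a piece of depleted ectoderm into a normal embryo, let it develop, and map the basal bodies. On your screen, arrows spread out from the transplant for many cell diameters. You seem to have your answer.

But you changed two things: the gene and the physical continuity of the tissue. In another cnidarian, Clytia, a graft left sticking out can behave as an aboral pole, steering faraway cells without any candidate knockdown.

So put the arrows away and look from the side. Image actin in depth, with no pressure from the coverslip. Compared with unoperated tissue, does the graft bulge? Does it form a rosette? Has it a smooth collar of elongated cells? One yes sets it aside. Count those cases in depleted and matched control grafts, especially as losing a cadherin could spoil healing.

Now bring back the arrows for the remaining grafts, and take circular means on each side, embryo by embryo. In Clytia, losing a core polarity protein reverses aboral neighbours while oral and lateral ones hold their course. Near the Wnt3 source even that disappears, so note where your graft sits.

This picture comes from sparse evidence, and anemones need not follow it. Make a mosaic by injecting one blastomere, and ask whether flat tissue gives the same answer.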